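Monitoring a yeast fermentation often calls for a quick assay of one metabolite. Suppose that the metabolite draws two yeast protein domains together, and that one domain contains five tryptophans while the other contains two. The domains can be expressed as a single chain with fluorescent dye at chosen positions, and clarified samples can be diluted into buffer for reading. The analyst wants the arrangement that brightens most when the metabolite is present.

Attach one dye at the N-terminus, follow it with a short flexible spacer and the five-tryptophan domain, and put the other domain last. Tryptophans dim a dye only at close contact, and binding gives a signal by relieving that dimming, so order matters. Leave the linker unlabelled. A second dye improves some antibody sensors, but it can weaken this kind, possibly because the dyes stay mutually quenched after binding. Only quenching that binding releases is useful. The rule has been tested narrowly, so check it by comparing bound-to-unbound fluorescence ratios for both orders.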